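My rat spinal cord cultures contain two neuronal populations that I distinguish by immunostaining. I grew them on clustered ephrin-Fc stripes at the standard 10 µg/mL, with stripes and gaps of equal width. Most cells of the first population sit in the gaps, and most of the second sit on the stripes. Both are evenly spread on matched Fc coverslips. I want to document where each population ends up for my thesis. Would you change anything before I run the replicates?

No, stay with 10 µg/mL. A roughly fivefold increase is worth testing when one population is repelled and another looks indifferent, because trapping can take more protein than repulsion. Your second population already collects on the stripes, so this dose resolves both responses.

Run independent cultures with the same Fc controls. For each population, report the density on the stripes divided by the sum of the densities on and off them, taking 0.5 as no preference. Describe the second pattern as accumulation, since claiming arrest would require a motility measurement.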